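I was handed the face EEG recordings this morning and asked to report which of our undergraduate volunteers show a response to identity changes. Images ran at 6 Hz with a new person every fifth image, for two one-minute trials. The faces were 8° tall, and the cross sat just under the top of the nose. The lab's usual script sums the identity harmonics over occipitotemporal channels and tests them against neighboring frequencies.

Is there any reason to distrust a routine readout? I would worry if the faces had been reduced to around 3°, because the identity response then gets so faint that ordinary observers often miss significance, wherever they fixate. Ours were 8°, already beyond the point near 6.7° where detection stops improving. Size is therefore no obstacle, and the cross is in a reasonable place. I'll run the script unchanged, apply the usual z > 1.64 criterion, and list each volunteer's response as detected or not detected in this recording.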